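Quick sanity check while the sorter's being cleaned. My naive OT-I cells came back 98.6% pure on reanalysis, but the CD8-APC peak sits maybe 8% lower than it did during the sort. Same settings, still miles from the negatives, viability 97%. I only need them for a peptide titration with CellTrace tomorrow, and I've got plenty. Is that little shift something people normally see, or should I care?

Yes, that's normal, and I wouldn't care. A small drop on reanalysis usually reflects a little antibody coming off after dilution in sheath and collection medium, plus some bleaching of the APC. With 98.6% purity and 97% viability, you have a good sort.

Spin them out of the sheath fluid into complete medium. If they're waiting overnight, 1 to 5 ng/mL IL-7 helps naive cells survive. Recount after CellTrace labelling, which costs some cells, and keep a labelled well without peptide to mark the undivided peak.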